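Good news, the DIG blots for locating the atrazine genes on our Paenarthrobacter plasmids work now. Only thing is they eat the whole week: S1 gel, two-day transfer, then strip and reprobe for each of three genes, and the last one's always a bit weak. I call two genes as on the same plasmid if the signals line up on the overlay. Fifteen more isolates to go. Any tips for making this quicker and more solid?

I'd drop the stripping, which probably explains your weak third signal.

1. PCR all fifteen for the three genes and blot only positives.
2. Run triplicate lane sets, each with markers and a positive control, then cut the membrane and hybridize in parallel. Save the DIG probe solutions at −20 °C for reuse.
3. Depurinate in 0.25 M HCl for 10 to 15 minutes, denature, neutralize and transfer overnight. Restain the gel to check transfer.

Matching signals only show that the genes are on plasmids of similar size. Add an untreated lane and blot the wells too, since a circle that stays in the well can land on a linear plasmid's band after S1. Confirm linkage by showing that both probes hit the same restriction fragment, or by sequencing.

If the budget allows, I'd Nanopore sequence all fifteen, check the assemblies against S1 sizes, and blot only ambiguous cases. Use minimally passaged cultures, since atrazine genes are easily lost.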